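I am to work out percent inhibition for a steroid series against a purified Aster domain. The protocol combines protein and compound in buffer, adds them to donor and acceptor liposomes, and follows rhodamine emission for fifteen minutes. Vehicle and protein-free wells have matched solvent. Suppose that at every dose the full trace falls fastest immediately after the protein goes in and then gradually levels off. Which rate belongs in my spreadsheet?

My first thought is the initial slope, but the premixing makes me pause. Human Aster-A or Aster-B premixed with excess dehydroepiandrosterone barely moves TopFluor-cholesterol between DOPC liposomes at first, then picks up sharply. More steroid means a longer wait. An early fit to that sort of curve makes sustained inhibition look stronger than it is, and I would deal with it by giving the steroid two minutes with the liposomes and adding protein last.

That error needs a slow phase followed by a faster one, though. Here I would have fifteen minutes of each curve, with the fastest fall at the very start even at the top dose. There is no stall to distort the fit, so I have no reason to repeat anything in another order.

I'll divide each trace by its reading before protein addition, fit the early linear stretch, and subtract the corresponding protein-free slope to get v. Percent inhibition is then 100 × [1 − v(compound)/v(vehicle)]. Ordinary initial rates go in the spreadsheet.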